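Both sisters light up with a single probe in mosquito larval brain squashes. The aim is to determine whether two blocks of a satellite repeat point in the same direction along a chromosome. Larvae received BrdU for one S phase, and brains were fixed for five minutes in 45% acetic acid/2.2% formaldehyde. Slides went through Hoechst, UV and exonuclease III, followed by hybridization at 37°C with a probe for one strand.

**Replace the fixative with 13% acetic acid/4% formaldehyde**, and fix fresh brains for 4–5 minutes. Brief contact with 45% acid can injure DNA sufficiently to give signal unrelated to BrdU, most likely by making both strands vulnerable to the exonuclease. Fluorescence on both sisters therefore cannot yet be read as repeats running in both directions.

Because this formula comes from experience with Drosophila testes, validate it on fully processed mosquito brains that never received BrdU. Decrease the acid again if needed, and assign orientation once those controls are blank and the chromosomes remain distinct.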